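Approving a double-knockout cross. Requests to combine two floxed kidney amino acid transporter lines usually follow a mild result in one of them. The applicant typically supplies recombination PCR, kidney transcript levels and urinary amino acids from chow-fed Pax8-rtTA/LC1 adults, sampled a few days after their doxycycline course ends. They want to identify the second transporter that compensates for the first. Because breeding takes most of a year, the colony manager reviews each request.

1. Ask for cortical protein data first. Apparent compensation may be the original transporter still working, since tubule cells can hold it for weeks without mRNA.

2. Require separate membrane blots of cortex and medulla, plus B0AT1 co-staining. Cortex can lag behind, which whole-kidney samples obscure. Accept about 90% depletion, calculated as 100 × (1 − knockout/control) from normalized signals.

3. If this is unproven, repeat the single knockout with collection on days 35–36, giving the protein time to decay. Both genotypes receive doxycycline, 2 mg/mL in 2% sucrose, on days 0–10 and 28–30, then cage habituation on days 32–34.

4. Include 40% casein and an isocaloric 18% comparison by day 28, with induction ages matched. Normal intake may reveal only a small part of the defect. Assay all urinary amino acids to catch indirect losses.

5. Blot those same mice, and use a later slot if protein persists. Five weeks is a starting point drawn from one transporter.

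6. Approve the cross if the phenotype remains mild despite cortical depletion and protein loading. Compensation is then worth pursuing.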